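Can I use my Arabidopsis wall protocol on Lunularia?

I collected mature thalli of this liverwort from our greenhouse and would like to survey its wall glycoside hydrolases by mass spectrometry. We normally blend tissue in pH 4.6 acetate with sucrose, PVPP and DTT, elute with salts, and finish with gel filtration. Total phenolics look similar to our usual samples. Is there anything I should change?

Blend a little of your oldest material first and watch for darkening. Its relative Marchantia browns badly in acid despite DTT and unexceptional phenolic totals. The oxidation products can bind proteins, and your column won't remove the color.

If yours darkens, start over with fresh tissue. Have 10 mM TCEP, an acid-tolerant reductant, in the buffer beforehand, together with 20 mM DTT and PVPP, and readjust to pH 4.6. This is supported only in Marchantia, so check for lighter color and reproducible SDS-PAGE bands. If yours extracts cleanly, keep your recipe.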